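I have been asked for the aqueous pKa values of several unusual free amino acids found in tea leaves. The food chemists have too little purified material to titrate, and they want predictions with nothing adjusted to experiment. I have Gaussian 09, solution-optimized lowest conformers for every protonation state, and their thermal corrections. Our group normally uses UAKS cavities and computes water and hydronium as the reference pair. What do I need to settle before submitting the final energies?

Each pKa will come from free energies of molecules placed in cavities in a dielectric. Some electron density always spills outside, particularly from my anions and zwitterions, so its treatment is my main decision. I would normally reach for IEF-PCM, but with these cavities it can run about two units high.

I'll use D-PCM with explicit escaped-charge compensation. That should trim the root-mean-square error by half a unit to one unit, apparently by removing upward bias. My route is `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the PCM section. I must see the compensation in the output, since the gain vanishes without it. I won't enlarge the basis, which tends to push values higher.

Water and hydronium get identical treatment. For HA + H2O → A⁻ + H3O⁺, I'll take pKa = ΔG/1.364 − 1.74, using kcal/mol, 298 K and 1 M throughout. These settings were chosen and assessed on the same compound family, so I'll first inspect signed errors for glutamine and a few other known relatives.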